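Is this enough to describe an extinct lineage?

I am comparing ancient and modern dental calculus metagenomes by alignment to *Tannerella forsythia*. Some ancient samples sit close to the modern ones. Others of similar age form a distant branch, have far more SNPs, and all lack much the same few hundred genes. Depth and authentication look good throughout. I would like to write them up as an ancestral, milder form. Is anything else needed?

The telling detail is that the same samples have both excess SNPs and a shared set of missing genes. That combination suggests another species mapping onto your reference, which depth and damage cannot rule out.

The likely candidate is *Candidatus* Tannerella abscondita. It is frequent in ancient calculus and lacks roughly four hundred *T. forsythia* genes, including prtH and forsylisin. It is a sister species that still exists, and its harmlessness is unproven.

Gaps alone cannot confirm this, so reconstruct genomes from each sample by de novo assembly and binning. Take those reaching 50% completeness with under 10% contamination, add ancient and modern genomes from the entire genus, and cluster at 95% average nucleotide identity. See whether marker gene trees recover the same groups regardless of genome quality.

If your distant branch falls outside *T. forsythia*, give it its own reference, remap competitively, and flag mixtures. Then repeat the SNP and gene comparisons within each species. Only changes that remain can support a claim about that species' history.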